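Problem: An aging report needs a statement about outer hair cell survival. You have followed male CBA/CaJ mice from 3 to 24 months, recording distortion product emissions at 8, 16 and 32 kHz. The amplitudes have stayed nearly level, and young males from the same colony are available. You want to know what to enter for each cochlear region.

Solution: Count the cells before entering anything. Assuming that level emissions mean intact cells can overstate survival two- to fourfold. Loss can begin apically, making 8 and 16 kHz the least reassuring results.

1. Collect the recorded ears, along with young and, if possible, middle-aged cochleae from the colony.
2. Stain whole mounts for myosin VI and with phalloidin.
3. Image from apex to base, including all three frequency places, and log each distance from the apex.
4. Score inner and outer hair cells separately per 100 micrometers, using more fields in patchy areas.
5. Report 100 × old density / mean young density for each place.
6. If counts and amplitude changes disagree, recheck the mapping and nearby fields. Keep confirmed low counts even when emissions are normal.

The size of the error is known only from males of one strain, so it cannot serve as a correction factor. Without tissue, state that amplitudes were maintained at the tested levels, survival was not measured, and substantial loss remains possible.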